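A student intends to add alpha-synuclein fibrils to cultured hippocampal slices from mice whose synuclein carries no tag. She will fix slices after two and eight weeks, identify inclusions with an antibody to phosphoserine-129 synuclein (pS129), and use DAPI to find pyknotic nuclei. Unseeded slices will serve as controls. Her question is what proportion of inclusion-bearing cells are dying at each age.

**1. What could her stain miss?**

It would miss any inclusion without pS129. In seeded cortex with very high A53T synuclein-GFP expression, a small minority can be unstained, frequently in pyknotic cells. Whether her slices share this pattern is something to check. Supposing 5% were unstained, with 62% pyknosis against 2% in the rest, her estimate would drop by 0.05 × (0.62 − 0.02), from 5% to 2%.

**2. How can she check without a tag?**

She should add a phosphorylation-independent synuclein antibody, set thresholds on unseeded slices, and mark compact deposits before viewing pS129. She then compares pyknotic fractions with and without the pS129 requirement. Broadening the definition is worth trying if the extra objects raise the estimate, bind a spectrally distinct amyloid dye and are not inside engulfing cells.

**3. Would low overall pyknosis show that neurons are safe?**

No. Fixed tissue omits cleared cells, and long-lived hosts can dominate what remains. She should add NeuN, GFAP and Iba1, report both estimates by cell type and age, and list unconfirmed objects separately.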